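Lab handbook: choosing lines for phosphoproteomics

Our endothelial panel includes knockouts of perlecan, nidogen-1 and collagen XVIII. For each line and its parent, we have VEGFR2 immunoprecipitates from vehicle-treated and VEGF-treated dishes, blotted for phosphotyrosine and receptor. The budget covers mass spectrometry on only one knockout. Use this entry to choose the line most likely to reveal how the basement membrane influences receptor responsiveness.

The usual shortcut is to rank lines by phospho/total, which can discard the best candidate. VEGF reaches only exposed receptors, so a line with fewer of them, each more strongly phosphorylated, can look normal even in total VEGFR2.

1. Repeat the stimulation with unstimulated sister dishes. These preserve the starting surface pool, which VEGF would drive inward.
2. Label the intact sisters with membrane-impermeable biotin, quench, lyse and capture with streptavidin to isolate exposed proteins.
3. Determine S (captured VEGFR2 over a stable surface control), T (input VEGFR2) and R (vehicle-subtracted phospho/total). Scale each to that experiment's parent line so that blots are comparable.
4. Calculate R × T/S before averaging replicates, to keep measurements paired. This estimates phosphorylation per surface receptor.
5. Tabulate it beside R and S, and favor a line whose index shifts reproducibly, since responsiveness is your target.
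6. Check ERK phosphorylation before booking, because downstream output may follow overall phosphorylation instead.

The index has little validation across receptors, so confirm that restoring the missing protein reverses the shift.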